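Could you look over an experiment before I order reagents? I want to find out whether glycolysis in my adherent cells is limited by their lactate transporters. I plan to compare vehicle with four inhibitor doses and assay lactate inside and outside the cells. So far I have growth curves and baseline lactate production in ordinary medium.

Those assays cannot settle it. Retained lactate may drive export back up, while slight cytoplasmic acidification, from drug or spent medium, slows glycolysis directly. You need sustained flux, permeability (P) and intracellular pH (pHi) together.

1. Using a calibrated ratiometric dye, find doses that spare pHi.
2. Keeping drug present, apply 30 mM lactate for five minutes, then remove it abruptly. P is the initial alkalinisation rate times separately measured intrinsic buffering capacity, divided by [H⁺]in × 30 mM × 10^(pHi − loading pH). Recheck it after long exposure.
3. Follow matched, well-buffered cultures for about 16 hours, recording medium pH and taking slopes after any lag.
4. Verify lactate accumulation, and test added L-lactate, which slows glycolysis in mouse T cells.
5. Plot relative flux against relative P. A plateau indicates compensation, while proportional loss at stable pHi supports export limitation. If pHi drops, compare with drug-free cells acidified equally.

Published findings conflict, so check your own cells. Pancreatic cancer lines can largely overcome partial inhibition, whereas breast cancer and osteosarcoma output can stay low.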